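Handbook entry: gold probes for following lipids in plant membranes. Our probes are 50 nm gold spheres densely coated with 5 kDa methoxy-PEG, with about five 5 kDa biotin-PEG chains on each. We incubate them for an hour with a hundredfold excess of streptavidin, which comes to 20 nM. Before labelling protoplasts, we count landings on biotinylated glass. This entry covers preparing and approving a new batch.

1. Change the methoxy-PEG to 3 kDa, keeping the 5 kDa tether. Equally long neighbours bury biotin and can slow association to 10²–10³ M⁻¹s⁻¹, leaving most probes empty despite the excess.
2. Load at 20, 200 and 2,000 nM, because absolute concentration sets the pace.
3. Wash, match particle concentrations and count initial landings, subtracting blocked-glass counts. Stay well below the transport limit, which masks differences.
4. Approve batches whose landing rate reaches the plateau of this series. Size cannot decide this, since empty and loaded probes can look identical.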